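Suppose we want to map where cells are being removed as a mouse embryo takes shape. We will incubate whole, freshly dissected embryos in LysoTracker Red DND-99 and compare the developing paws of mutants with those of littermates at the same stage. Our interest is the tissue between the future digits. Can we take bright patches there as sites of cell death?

Yes, we can. You would need a different reading for total LysoTracker Deep Red in live LNCaP or VCaP spheroids after two or four days of drug treatment, respectively. There, signal falls with dose and usually follows ATP.

But we are locating Red DND-99 staining within an embryo. Here, phagocytes engulf apoptotic cells and digest them in acidic compartments that concentrate the dye. Stain both groups alike, keep the microscope settings fixed and compare matching regions. Then read the bright patches between the digits as sites where apoptotic cells are being cleared.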